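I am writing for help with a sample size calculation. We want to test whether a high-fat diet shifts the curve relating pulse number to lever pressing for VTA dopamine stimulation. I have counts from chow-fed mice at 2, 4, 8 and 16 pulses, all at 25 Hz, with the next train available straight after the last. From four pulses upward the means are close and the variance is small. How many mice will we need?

Ordinarily you would put those means and variances into a power calculation, but yours may describe a ceiling on pressing speed. Diet could alter reinforcement considerably without moving them.

Collect new baseline data first, imposing a 1 s wait from each train's end so that weaker trains stop sustaining responding. Omit cues, keep pulse number fixed within a session, and step through waits of 0, 1, 3, 10 and 0 s for ten minutes apiece. A rebound in the closing block speaks against fatigue. Square-root the presses from each block's last five minutes and check for a within-animal interaction of pulse number and wait.

One second is only a lightly supported first guess, and labs get different outcomes. Mice may largely quit at 3 s, while rats can continue at 20 s. Adjust until your curve spans low to high rates. Pilot moderate ratios as well: demanding ones can end responding, but 5–10 can resolve frequency differences in rats, with no guarantee for pulse number.

Then simulate your smallest meaningful curve shift using the new means and the between- and within-mouse variances, increasing group size until you reach your target power.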